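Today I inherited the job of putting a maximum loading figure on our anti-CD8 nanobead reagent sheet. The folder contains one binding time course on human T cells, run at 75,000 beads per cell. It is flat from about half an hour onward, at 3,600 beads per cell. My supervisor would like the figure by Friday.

I can't call this the maximum yet, because it might be only half. Although 95% of the beads remain free, the minority that bind well may be spent. That explanation is tentative, but I can test whether the cells have room left.

I'll pellet them, discard the liquid, and give them the same dose of fresh beads for 30 minutes at 4°C, repeating until loading stops climbing. Three rounds may do. Antigen-negative cells will track accumulating background. The final level goes on the sheet, and 3,600 survives only if new beads add nothing.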